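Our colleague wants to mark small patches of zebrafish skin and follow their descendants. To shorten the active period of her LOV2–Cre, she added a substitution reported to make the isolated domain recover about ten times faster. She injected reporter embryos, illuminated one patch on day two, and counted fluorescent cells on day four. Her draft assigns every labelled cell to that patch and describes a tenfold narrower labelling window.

**Review.** Neither claim is supported yet. Recovery mutations often weaken caging, so she should expect more dark recombination than before. Any cell that recombined spontaneously passes its label to its descendants, mimicking spread from the patch.

She should inject parent and mutant at equal doses and score lit and never-lit siblings on day four. Findings elsewhere are sparse and mixed, making this check decisive. If the mutant stays quiet and inducible, she should compare both enzymes across different dark gaps between pulses. The real speed gain may be far below tenfold.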